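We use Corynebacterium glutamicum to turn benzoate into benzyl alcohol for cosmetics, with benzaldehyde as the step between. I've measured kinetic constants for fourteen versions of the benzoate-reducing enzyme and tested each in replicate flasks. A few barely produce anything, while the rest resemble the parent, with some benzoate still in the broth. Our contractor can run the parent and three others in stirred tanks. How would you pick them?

Most people would send the quickest enzymes to clear that benzoate. However, tanks drive higher flux, and excess benzaldehyde can impair cells and oxidize back to benzoate. A much slower enzyme could therefore finish ahead.

Drop only poor growers and clear production failures. Rank the remainder by v = kcat × S/(Km + S), trying several realistic benzoate concentrations for S. Send the slowest, the highest flask producer and one covering the biggest untested activity interval. Precedent is limited, so check any slow variant's advantage by lowering the parent enzyme's expression.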